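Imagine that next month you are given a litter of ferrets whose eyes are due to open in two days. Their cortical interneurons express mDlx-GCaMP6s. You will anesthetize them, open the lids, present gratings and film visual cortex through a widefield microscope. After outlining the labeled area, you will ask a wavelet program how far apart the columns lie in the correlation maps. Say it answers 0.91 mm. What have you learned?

So far, you have learned very little about columns. Paint that whole outline a single shade, hand it to the program, and you will get about 0.9 mm again. The wavelet is probably fitting the outlined region itself. Since true columns lie about 0.8 mm apart, you would never spot this from the number.

So use your eyes first. With broad filtering, do patches recur across the map? Does correlation follow a clearly bent curve with distance, or just slide down a nearly straight line?

Then make the painted map your control. For every animal, put a constant correlation inside its own outline, make sure mean subtraction has not erased it, and fit with unchanged settings. Each ferret now supplies two wavelengths. Run a paired test, and show both with the confidence interval of the gap.

A tie leaves room for columns, which widespread activity could be hiding. But you need recurring patches and a departure from the control to claim a spacing. Without both, you write, "Spacing could not be established."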